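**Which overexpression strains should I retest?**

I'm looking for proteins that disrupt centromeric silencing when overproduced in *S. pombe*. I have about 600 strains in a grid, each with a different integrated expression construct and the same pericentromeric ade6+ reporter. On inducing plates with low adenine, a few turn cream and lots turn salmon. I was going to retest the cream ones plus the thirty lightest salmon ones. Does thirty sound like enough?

**Best answer:** Drop the quota and stamp the whole grid onto inducing plates with no adenine. Bin growth as strong, medium, just above empty vector, or equal to empty vector. Retest the best two bins, even those that looked red. Your cream strains will probably reappear, but salmon is weak evidence. Among deletions, medium growth gives about four times the proportion of known silencing genes that medium colour does. That may differ for overexpression, so include constructs known to disrupt silencing and see which readout concentrates them better.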